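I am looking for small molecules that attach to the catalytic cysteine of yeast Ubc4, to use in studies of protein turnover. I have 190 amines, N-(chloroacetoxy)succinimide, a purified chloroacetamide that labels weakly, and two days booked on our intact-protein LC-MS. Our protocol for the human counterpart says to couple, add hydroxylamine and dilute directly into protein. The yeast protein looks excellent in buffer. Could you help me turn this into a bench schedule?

Copying the human protocol could leave you with a plate of unreadable spectra and the false impression that nothing binds. Hydroxylamine destroys leftover ester, but it also reaches the assay, where some proteins lose their MS signal. Tolerance in a homologue does not settle the matter for Ubc4.

Before your booking, incubate Ubc4 separately with DMSO, hydroxylamine alone, a quenched reaction lacking amine, and that same blank unquenched. Match the screen's dilutions and conditions: 0.5–1 µM protein, 25 mM HEPES pH 7.5, 50 mM NaCl, and 24 hours at 4 °C. Compare absolute intensities, since normalised spectra can hide a loss, and look for chloroacetylation at about +76 Da per event. There is no established safe dose or substitute quencher, so this test is your guide.

Keep the quench only if the signal survives. If hydroxylamine depresses it and the unquenched blank is mostly unmodified, leave the quench out. If that blank is also heavily modified, try less ester or purify the library.

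On synthesis day, combine 20 µL of each 10 mM amine in DMSO with 20 µL of DMSO containing two equivalents of ester and three of diisopropylethylamine. Include DMSO-only and reagent-only wells. Check conversion by LC-MS after an hour. If Ubc4 proved tolerant, quench a separate aliquot at the tested concentration immediately before use. Dilute the nominally 5 mM products to 50 µM with protein and incubate as above.

On measurement day, read the reagent-only wells first. Unquenched samples can contain up to 50 × (2 − fractional conversion) µM ester, and those wells show how much background it causes. Select compounds whose expected single adduct exceeds that of your purified parent at 50 µM, dropping any that add more than once. Rank only within one quench condition.

Afterwards, purify and retest the hits. Check selectivity by competitive profiling in yeast lysate, because extra labelling may simply reflect reactivity or lipophilicity.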